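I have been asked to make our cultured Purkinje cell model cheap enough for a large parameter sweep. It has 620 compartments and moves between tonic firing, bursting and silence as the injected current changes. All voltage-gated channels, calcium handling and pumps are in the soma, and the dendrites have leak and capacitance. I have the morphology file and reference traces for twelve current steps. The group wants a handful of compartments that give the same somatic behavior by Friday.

A rushed reduction would get the load on the soma wrong. Merging branches discards membrane, so without an area correction the input resistance would rise and the firing transitions would move to different currents.

Do I also need to restore dendritic distance? That matters when firing depends on separate spike generators in the soma and dendrites. Collapse shortens the tree, and a Purkinje model with excitable dendrites can then lose its tonic phase. The remedy there is a long, thin, active coupling compartment, tuned against every firing mode. But our dendrites have only leak and capacitance. There is no dendritic generator to bring too close, so ordinary collapse is the right choice.

These are my steps.

1. I will copy the soma and all its mechanisms unchanged.
2. I will divide the tree into proximal, middle and distal groups of branches.
3. I will replace each group with a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are the radii and lengths of the merged branches. The three cylinders will form a chain attached directly to the soma, at the original axial resistivity.
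4. I will calculate C as the original dendritic area divided by the reduced dendritic area, then multiply dendritic specific capacitance and leak density by C. This is the step to double-check, since these dendrites influence firing by loading the soma.
5. I will compare input resistance and the charging curve in both models using a small hyperpolarizing pulse.
6. I will rerun all twelve steps and compare tonic rate, burst duration and the currents at which the modes change.

If the traces disagree, I will look first at my area sums and branch grouping. Once they agree, the four-compartment model can go into the sweep.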